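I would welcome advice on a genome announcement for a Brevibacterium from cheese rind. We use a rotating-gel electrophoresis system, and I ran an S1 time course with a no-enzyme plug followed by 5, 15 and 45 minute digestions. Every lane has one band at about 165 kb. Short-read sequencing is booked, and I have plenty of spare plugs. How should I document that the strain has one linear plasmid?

Your time course supports a minimum of one plasmid. Whether the gel or the field rotates, a large circle can remain in the well until S1 opens it. If it is close in size to a plasmid that already migrates, no digestion time will produce a second band. I would proceed in this order.

1. Compare the no-enzyme and digested lanes at equal loading. A band that thickens with digestion raises suspicion of overlap, although copy number and loading prevent a firm conclusion.
2. When the reads arrive, pursue every contig you cannot attach to the chromosome or a known plasmid, however good the coverage. Pay particular attention to replication genes.
3. For each potential circle, run PCR with primers facing out of the contig and sequence the junction product.
4. Put most of your effort into a Southern blot of untreated and digested lanes, transferring the wells too. Give each replicon its own probe and verify that it does not recognize the others. Signal that leaves the well for the 165 kb position after S1 reveals a retained circle. If a different probe marks that position throughout, the band holds two plasmids. Failure to hybridize with some other plasmid's replication gene cannot rule out a divergent replicon.
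5. Use spare plugs to test topology, as certain circles band even without S1. Pick an enzyme with one site, far from the predicted ends. A linear plasmid should split into two shorter fragments, while a circle should yield one of full length. One probe may show just one of the two fragments. Also try an enzyme that cuts the chromosome but spares any retained circle, whose signal should remain in the well.
6. Match all replicons to the gel, allowing for linear plasmids assembling below their true length.

Announce an exact number only after this validation. Otherwise, describe at least one possibly linear plasmid of about 165 kb and state that co-migration has not been excluded.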